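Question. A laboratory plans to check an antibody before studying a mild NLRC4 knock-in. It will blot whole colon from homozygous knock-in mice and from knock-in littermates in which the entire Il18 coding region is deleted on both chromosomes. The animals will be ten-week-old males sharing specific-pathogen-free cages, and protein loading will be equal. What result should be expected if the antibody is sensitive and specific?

Model answer. The two groups share an environment that stimulates production of the molecule being measured. Such an input can raise the control until it resembles the test group. Here commensals induce intestinal IL-18, which probably explains why mild NLRC4 mutants can look like wild types unless both are germ-free.

Commensals may well account for much of the IL-18 on this blot. To close the gap, though, they would have to raise it in the controls, and mice without the gene cannot make any. Whether bacteria or the mutation drive the signal in the other lanes has no bearing on specificity.

Expect the 24 kDa precursor, with any cleaved product at 18 kDa, in mice with intact Il18, and neither band in the deletion mice. A band present in both is nonspecific. Run the test in the existing housing, with one mouse per lane.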